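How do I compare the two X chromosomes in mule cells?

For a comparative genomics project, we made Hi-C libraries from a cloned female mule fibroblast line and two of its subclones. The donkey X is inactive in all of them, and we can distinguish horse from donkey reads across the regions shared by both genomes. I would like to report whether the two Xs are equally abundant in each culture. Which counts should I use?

Best answer: Use only pairs linking nonhomologous chromosomes. Contacts within the inactive X can exaggerate its abundance, and the exaggeration can vary between lines, so referencing your original clone won't reliably fix it.

Assign each end's species independently. Divide the donkey/horse ratio on X by the pooled donkey/horse autosomal ratio, using shared regions and omitting outlying autosomes. A result near 1, within the autosomal scatter, supports equal abundance.

The evidence is thin and comes from mouse cells, so check yours against genomic DNA.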